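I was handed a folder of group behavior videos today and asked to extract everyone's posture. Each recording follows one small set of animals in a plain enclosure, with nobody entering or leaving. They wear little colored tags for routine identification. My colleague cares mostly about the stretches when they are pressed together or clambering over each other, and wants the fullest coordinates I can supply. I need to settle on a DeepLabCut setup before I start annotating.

Those tags matter most, because they make identity readable from a single frame. My reflex would be multi-animal mode, but it sheds keypoints when bodies overlap, and I cannot expect to label my way out of that.

Instead, I will treat the whole group as one animal (`multianimal=False`). The parts list becomes individuals times landmarks, with names like `violet_head` and `yellow_head`, and links stay within individuals. Every name then gets a prediction, with no assembly stage to lose it. I will annotate everyone by tag, emphasize contact, and continue in rounds of about 200 frames until held-out scores stall.

How will I know it helped? The evidence is slim and excludes newer crowd-specific models, so I need my own crowded and uncrowded test scenes for both modes. Correct means right individual, right part, and close enough. I will calculate correct over predicted, but choose by correct over all ground-truth points, which exposes omissions.

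I must also screen for jumps and distorted bodies. If animals often turn out to be hidden, I will reconsider multi-animal mode.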